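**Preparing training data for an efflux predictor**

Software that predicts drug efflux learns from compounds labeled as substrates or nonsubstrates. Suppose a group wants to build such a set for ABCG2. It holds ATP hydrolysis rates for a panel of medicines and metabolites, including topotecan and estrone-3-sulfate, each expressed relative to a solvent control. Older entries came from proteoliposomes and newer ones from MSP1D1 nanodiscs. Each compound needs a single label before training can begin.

Labeling stimulators as substrates and everything else as nonsubstrates is convenient, but it makes the label depend on the membrane. Topotecan is transported and stimulates ABCG2 in liposomes, yet it can depress the faster basal turnover in nanodiscs, probably by delaying closure. The smaller estrone-3-sulfate stimulates in both, so a successful positive control offers no protection.

Separate the records by membrane system, treat decreases as unresolved, and retest those compounds in liposomes. Assign final labels from ATP-dependent vesicle uptake. Do not correct labels by molecular size, because two substrates cannot establish such a rule.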